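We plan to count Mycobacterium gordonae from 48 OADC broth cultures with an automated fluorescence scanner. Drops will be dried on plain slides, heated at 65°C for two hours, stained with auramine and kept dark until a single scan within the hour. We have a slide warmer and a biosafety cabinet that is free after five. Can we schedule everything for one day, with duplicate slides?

Fading is the usual concern with auramine, but dark storage and one prompt scan take care of that.

Your timetable depends more on whether a layer merely dried onto a smooth surface will stay there. A bond that survives preparation can give way at the first pull or rinse. In medicated patches, silicone cured separately and pressed onto the drug layer can part from it on peeling, probably because it never anchored while liquid.

Here the stress comes from staining and washing, and the scanner will count only what remains. I would expect underestimates, and duplicates cannot average away a loss that affects both.

In carbol fuchsin staining, these broth smears adhere poorly after heat alone, and following the heat with UV-C makes the medium's albumin an effective glue. A benefit with auramine is plausible but unconfirmed, so begin with a pilot. Expose triplicate heat-fixed smears, uncovered and face up, to the closed cabinet's germicidal lamp for 4, 8 and 16 hours, each beside a paper-shielded control. Compare counts, brightness and background, as UV may weaken staining and retain debris that the scanner mistakes for cells. If it helps, use the shortest adequate exposure and allow two days, with the lamp running in the intervening evening. For a one-day schedule, borrow a crosslinker and test 10 minutes at about 3.5 mW/cm².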